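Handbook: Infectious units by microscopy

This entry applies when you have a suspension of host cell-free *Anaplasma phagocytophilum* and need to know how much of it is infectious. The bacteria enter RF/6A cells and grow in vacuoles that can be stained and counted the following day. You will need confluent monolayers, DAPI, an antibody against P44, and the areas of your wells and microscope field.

1. Inoculate duplicate twofold dilutions without delay, because free bacteria rapidly lose infectivity.
2. Spin for 3 min at 1,000 × g to promote contact. After 1 h of incubation, remove unbound bacteria with two warm washes, then continue in antibiotic-free medium at 37°C with 5% CO₂.
3. **Bring all wells to 105 µM chloramphenicol 16 h after inoculation, and maintain it until fixation.** Otherwise, exocytosis starts near 18 h, emptying primary vacuoles and founding secondary ones. Expect untreated wells to show only about a quarter of the proper count at 26 h. Stopping bacterial protein synthesis prevents this release.
4. At 24 h, apply ice-cold methanol for 10 min to preserve the arrested vacuoles.
5. Average the DAPI- and P44-positive vacuoles over four 40× fields, choosing wells below 50 per field for clear counting. Counts should halve with each dilution.
6. Multiply the mean by the well-to-field area ratio and fold dilution, then divide by inoculum volume in ml to obtain infectious units/ml.

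This schedule rests on one strain. For another, find when hourly supernatants first infect fresh cells, and treat about two hours earlier.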